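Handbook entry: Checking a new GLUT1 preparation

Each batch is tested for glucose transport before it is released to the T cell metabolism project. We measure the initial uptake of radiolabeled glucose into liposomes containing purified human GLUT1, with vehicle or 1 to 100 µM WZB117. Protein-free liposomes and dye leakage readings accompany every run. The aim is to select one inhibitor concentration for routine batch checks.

1. Note the material, because living cells require extra care. In activated human CD4+ T cells, WZB117 may impair respiration from 1 µM but halt glycolysis only around 100 µM, leaving no selective window. Experience varies between labs, so titrate both processes when using cells. These liposomes do not respire, so proceed normally.
2. Subtract uptake into protein-free liposomes, because it represents background.
3. Choose the lowest concentration giving near-maximal inhibition without dye leakage, because leaky vesicles lose label and mimic inhibition.
4. Use that concentration for subsequent batches so that results remain comparable.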